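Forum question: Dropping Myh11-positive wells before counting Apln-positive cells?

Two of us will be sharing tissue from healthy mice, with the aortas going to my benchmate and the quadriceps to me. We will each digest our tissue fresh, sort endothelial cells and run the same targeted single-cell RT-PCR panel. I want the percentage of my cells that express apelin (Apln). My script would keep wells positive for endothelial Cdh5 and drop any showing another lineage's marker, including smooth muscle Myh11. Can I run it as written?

Best answer: Yes. The person who needs a different rule is your benchmate. In fresh mouse aortic endothelium, this assay finds a little Myh11 across the whole population, so your script would delete it all. Those cells need their Myh11 levels compared with smooth muscle from the same digest.

Yours come from quadriceps. In mouse skeletal muscle, as in lung and brain, roughly four out of five sorted endothelial cells show only their own lineage marker, and strict exclusion works well. Drop the mixed-marker wells and count Apln among the rest.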